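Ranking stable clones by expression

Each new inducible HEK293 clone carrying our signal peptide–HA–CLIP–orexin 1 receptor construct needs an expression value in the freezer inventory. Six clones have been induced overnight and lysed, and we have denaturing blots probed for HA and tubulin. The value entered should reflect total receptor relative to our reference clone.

Mature, N-glycosylated receptor with these tags can escape anti-HA detection even when denatured, although it may be the main form.

1. Reblot with anti-SNAP/CLIP, because it reveals mature and immature receptor.
2. Include parental cells to exclude background, and cells induced throughout in about 6 µM tunicamycin, which identifies the mature band by eliminating it.
3. Enter background-subtracted (mature + immature) / tubulin relative to the reference, since clones may process receptor differently.
4. Accept HA values only if the two antibodies' patterns agree. Evidence comes from a single construct, so ours needs checking.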